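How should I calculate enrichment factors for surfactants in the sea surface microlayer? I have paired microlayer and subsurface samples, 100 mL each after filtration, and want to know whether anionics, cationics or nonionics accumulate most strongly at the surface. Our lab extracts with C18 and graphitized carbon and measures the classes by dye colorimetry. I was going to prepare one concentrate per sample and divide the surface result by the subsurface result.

A quick calculation from one concentrate per sample could show cationics as depleted at the surface even when they are enriched. Anionics mask cationics in the dye assay, and a severalfold excess can hide them completely. Cationics, meanwhile, push cobalt thiocyanate readings of nonionics upward, roughly threefold when in severalfold excess. These errors depend on the proportions of the classes, which may differ between your depths, so you cannot count on them cancelling in a ratio.

Your cartridges already provide a partial remedy. C18 favours anionics, carbon favours cationics, and nonionics appear on both. Preserve that split as follows.

1. Pass each sample through C18, collect the flow-through, and apply it to carbon.
2. Elute the cartridges into different vials, using 8 mL of acetonitrile each. Dry under nitrogen and take up each residue in a measured 4 mL of ultrapure water.
3. Assay 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics from each vial. You need all six readings because the classes overlap, plus procedural blanks for each cartridge.
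4. Find C = D × (A − A_blank)/m, with A the absorbance, m the calibration slope and D any dilution beyond what the standards received.
5. Total each class as (C₁V₁ + C₂V₂)/100 mL, using the redissolved volumes.
6. Divide the microlayer total by the subsurface total.

Before comparing factors, add cationic standard to replicate extracts from both depths. Poor spike recovery points to continued masking, and you should not build a ratio on a nondetect. Treat nonionic factors cautiously if either depth has an extract with comparable cationics.

Also take a mixed standard in salt water through the whole procedure. Expect to lose half or more of the cationics, although evidence on recovery is limited to a few model compounds. Report your own recoveries alongside the factors.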